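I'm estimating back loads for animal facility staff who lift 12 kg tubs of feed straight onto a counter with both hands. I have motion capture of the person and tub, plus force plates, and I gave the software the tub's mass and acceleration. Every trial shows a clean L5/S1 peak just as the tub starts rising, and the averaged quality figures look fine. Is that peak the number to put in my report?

Not yet. Your model gives the hands the entire weight while the surface still supports some. In the first and last quarters of handling, this tends to exaggerate spinal peaks, by up to roughly 25%, and move them towards pickup or placement. Averages can conceal it.

Check your maximum vertical pelvis residual, the model's artificial balancing force, against a limit of 5% of peak net external force. Distrust loads wherever it spikes. Other labs' results vary, so test your own peak against measured handle forces, and call it provisional until then.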